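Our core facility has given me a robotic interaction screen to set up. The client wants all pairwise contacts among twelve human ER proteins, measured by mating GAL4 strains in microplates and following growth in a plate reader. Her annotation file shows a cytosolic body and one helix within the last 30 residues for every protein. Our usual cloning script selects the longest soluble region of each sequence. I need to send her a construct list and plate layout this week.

I need to override the script. It would strip every tail anchor, and if those regions make or position the contacts, the reader will faithfully record flat curves for real partners. More replicates would not recover them.

My core set will be twelve complete proteins, native stops included, each carrying an N-terminal GAL4 domain in bait and prey versions. I will add counterparts terminated just ahead of the helix. That makes 24 baits by 24 preys, covering intact, singly cut and doubly cut pairs in both directions. Each mating will be read under histidine and adenine selection. Extra rows and columns will hold empty vectors and an unrelated anchored ER protein, because a soluble control says nothing about helix stickiness.

I will build the map from selective intact pairs, and label a contact anchor-dependent when an expressed deletion loses it. This approach has been little tested beyond plant proteins, so I will pilot a few pairs and recommend co-localization and reciprocal co-immunoprecipitation in human cells. Flat wells will not count as proof against binding.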